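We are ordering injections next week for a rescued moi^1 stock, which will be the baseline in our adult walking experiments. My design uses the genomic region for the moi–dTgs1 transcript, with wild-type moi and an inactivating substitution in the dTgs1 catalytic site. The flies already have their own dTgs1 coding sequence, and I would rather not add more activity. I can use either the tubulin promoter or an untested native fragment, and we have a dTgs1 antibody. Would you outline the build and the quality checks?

Take the inactivating substitution out, and order the fragment with both genes intact in their natural arrangement. Your design assumes that the mutant chromosome makes a normal amount of dTgs1, but with moi^1 you should expect about half. The proteins share a message, and an undamaged reading frame does not guarantee normal output. An inactive copy would give you living flies that still lack enough working enzyme, and a baseline like that can disguise impairment in your test groups.

Once that is changed, proceed in this order.

1. Choose tubulin, which is known to work for this rescue. The native fragment would require separate validation.

2. Cross the insertion into moi^1 in a background matched to your wild type. Make a moi-only line at the same site for comparison. Save the catalytic mutant for asking which phenotypes require enzyme activity.

3. Collect several independent batches of wild-type, unrescued and rescued larvae while the mutants are still alive, and blot for dTgs1. For each lane, let R be the dTgs1 signal divided by the loading signal. Report R(sample) / R(wild type). A value that stays low with moi alone and recovers with both genes confirms that both needed replacing.

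4. Count larval contractions and score wing expansion, since both suffer when dTgs1 is short. Tally every adult that emerges before choosing flies for the arena. Otherwise you will throw away the evidence of incomplete rescue.

5. Address your dosage concern directly. Compare zero, one and two copies in wild-type flies, with matched insertion-site controls. Expect one or two copies of the complete construct to be viable. Gal4-driven dTgs1 overexpression is less predictable and can kill.

6. Run the rescued stock beside matched wild type in your walking assay, and accept it only if their performance is comparable.

Do not skip that last comparison. The evidence concerns this one allele, the reason for the depletion is unknown, and normal adult walking has not been demonstrated.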